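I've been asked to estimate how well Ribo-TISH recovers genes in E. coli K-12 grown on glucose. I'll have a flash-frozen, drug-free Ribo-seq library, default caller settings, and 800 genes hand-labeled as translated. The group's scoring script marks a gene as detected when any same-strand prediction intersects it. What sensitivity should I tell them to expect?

My first thought would be antibiotic pretreatment distorting the footprints, but these cells won't see any drug.

I'm less comfortable with the word "intersects". It sets no minimum on how much of the target has to be found. Under such a criterion, a method that scatters small guesses in the right neighborhoods scores as well as one that reconstructs each target, so the number says little until I know the shape of the guesses.

For Ribo-TISH on bacteria, that shape is known: mostly short fragments nested within genes. Weak three-nucleotide periodicity may be part of the reason. Each fragment will claim its entire host gene in our script. I therefore expect a respectable score that could be roughly ten times the fraction recovered at anything like full length. The group would come away trusting ORF boundaries that are mostly wrong. The actual gap is something I'll have to measure in this library.

Could I just demand the same stop codon? No, because even a tiny in-frame fragment ends where its gene ends. A shared stop is no evidence that the rest was found.

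So I'll require 70% reciprocal overlap on coding-region coordinates, using `bedtools intersect -u -s -f 0.7 -r`, with labels as `-a` and predictions as `-b`, and divide the count by 800. That cutoff is a convention, but it rejects fragments while tolerating moderately different starts. I'll rerun at 0.01 and 0.9, then open some genes that pass only at 0.01 in a browser to distinguish truncated calls from overlapping neighbors. The group will get all three figures, with 70% as the headline and advance warning that it may be a tenth or less.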